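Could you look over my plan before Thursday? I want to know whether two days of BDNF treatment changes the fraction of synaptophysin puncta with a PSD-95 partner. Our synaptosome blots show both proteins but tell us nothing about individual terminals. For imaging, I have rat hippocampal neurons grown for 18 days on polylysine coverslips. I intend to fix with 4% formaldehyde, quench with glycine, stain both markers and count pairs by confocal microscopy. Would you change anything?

Your neurons will already be attached to glass when the fixative reaches them, so formaldehyde is a sound choice. It causes trouble when synaptosomes are fixed in suspension, where free particles clump and unrelated terminals can end up looking like synaptic partners. That is the setting for switching to the crosslinker EGS. Your terminals are held where they grew and cannot collide in this way.

Go ahead on Thursday. Fix in 4% formaldehyde in PBS for 10 to 15 minutes at room temperature, quench with glycine and rinse. Permeabilize with 0.1% Triton X-100 for 10 minutes, then block and stain. Process treated and control coverslips together, including single-stained samples to check bleed-through and a sample without primary antibodies to check background.

Use identical confocal settings throughout, and decide on your intensity thresholds and pairing distance before unblinding. Crowded puncta sometimes overlap by chance, so estimate that baseline by shifting one channel relative to the other. Finally, compare the paired fractions using independent cultures as your replicates.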